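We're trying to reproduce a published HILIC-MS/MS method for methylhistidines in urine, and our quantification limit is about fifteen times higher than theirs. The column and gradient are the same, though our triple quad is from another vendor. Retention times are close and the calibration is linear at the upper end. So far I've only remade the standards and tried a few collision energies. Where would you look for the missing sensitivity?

I'd look first at the source settings, which transfer poorly between vendors. Tee standard into the eluent at the method's flow and elution composition, then optimize temperature, gases, probe position and declustering voltage.

If that falls short, check these:

- Compare labelled standard in urine and solvent. A lower urine response means suppression, so dilute further or use cation exchange cleanup.
- Match their amount on column, keeping the diluent at 75% acetonitrile or more.
- Try both 170 to 124 and 170 to 96, because the isomers favour different fragments and papers swap their names.
- Inspect blanks, since high background calls for fresh solvents and buffer.
- Scan Q1 during elution for a possible acetonitrile adduct at 211, especially with an unheated probe. If it dominates despite more drying and less nebulizer gas, try it as the precursor.

Their limit may also reflect neat standards or a better instrument. Urinary methylhistidines are usually tens to hundreds of micromolar, so yours may already suffice.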